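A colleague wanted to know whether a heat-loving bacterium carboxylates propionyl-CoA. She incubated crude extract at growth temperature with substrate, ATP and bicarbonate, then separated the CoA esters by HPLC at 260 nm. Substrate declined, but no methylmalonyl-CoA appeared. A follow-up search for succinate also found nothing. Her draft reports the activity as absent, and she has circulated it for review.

The conclusion should wait until she has looked for free methylmalonate. Hot extract can hydrolyze methylmalonyl-CoA too quickly for a peak to build, and the released acid is invisible at 260 nm. Missing succinate adds little, because hydrolysis can take the product before the mutase reaches it.

She should repeat the incubation in 100 mM Tris, pH 7.8, with 1 mM propionyl-CoA, 40 mM [¹³C]bicarbonate, and 5 mM each of ATP, MgCl₂ and dithioerythritol. Samples taken at 0, 5 and 10 minutes should be stopped without hot acid, which decarboxylates malonates, and dried under nitrogen. After 30 minutes at 70°C in equal volumes of MTBSTFA and anhydrous acetonitrile, they are ready for GC-MS.

Standards will distinguish methylmalonate from its isomer succinate by retention time. The labeled signal is the area at m/z 290 minus about 0.24 times that at 289, with the exact factor taken from unlabeled standard. An increase that requires both ATP and propionyl-CoA is qualitative evidence of carboxylation. Spiking methylmalonyl-CoA into hot extract will show whether her original assay could have detected it.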